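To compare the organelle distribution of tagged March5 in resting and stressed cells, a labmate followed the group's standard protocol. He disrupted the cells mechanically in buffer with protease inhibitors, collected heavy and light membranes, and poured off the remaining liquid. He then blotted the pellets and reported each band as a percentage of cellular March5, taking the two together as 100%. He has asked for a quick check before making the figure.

The discarded liquid may have held a sizable part of the protein. Being a multi-pass protein does not guarantee that tagged March5 stays in membranes during fractionation. These percentages therefore describe only what pelleted, and the loss may differ between conditions.

The experiment needs repeating with the supernatant retained and NMS-873 added at lysis, starting at 10 µM. The aim is to stop p97, an ATPase that may extract March5 in the homogenate regardless of protease inhibitors. Giving it to living cells would suppress true redistribution. Evidence for the drug apart from the stepwise spins is lacking, so each condition needs a vehicle partner.

Keeping everything cold, he should clear nuclei and sediment at 3,000 × g followed by 100,000 × g. All three fractions belong on the blot at equal cell equivalents, with TOM20, PMP70 and LDH as markers and an input lane to verify recovery.

He can then report two numbers, soluble March5 over all recovered March5 and light-pellet March5 over pelleted March5. Microscopy of whole cells should corroborate any shift.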